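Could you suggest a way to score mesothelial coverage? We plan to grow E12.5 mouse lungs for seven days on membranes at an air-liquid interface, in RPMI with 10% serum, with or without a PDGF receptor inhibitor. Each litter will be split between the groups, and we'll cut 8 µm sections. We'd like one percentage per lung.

Variation between litters is the usual concern, but splitting each one takes care of that.

I'm more concerned that any stain you choose will have earned its reputation in the embryo, and you'll be reading it after a week in a dish. Cells can stop showing a marker while staying where they are, so a map of staining may no longer be a map of cells. Your percentage would count every unstained stretch as bare lung, and might report damage in normal cultures.

The obvious choices, WT1 and ALDH1A2, both lose their in vivo patterns in this system, even in controls. So does KDR, whereas EMCN, ACTA2, TAGLN and POSTN keep theirs. The evidence is limited and the cause unknown, but don't count on a scorable layer on any surface.

Before treating anything, stain several independent day-seven controls alongside uncultured E14.5 lung. If only the uncultured tissue gives a reproducible outline, record the explant mesothelium as not assessable and calculate no percentage. To keep coverage as your endpoint, run a time course from explantation to see whether a shorter culture works, or validate an independent lineage label.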